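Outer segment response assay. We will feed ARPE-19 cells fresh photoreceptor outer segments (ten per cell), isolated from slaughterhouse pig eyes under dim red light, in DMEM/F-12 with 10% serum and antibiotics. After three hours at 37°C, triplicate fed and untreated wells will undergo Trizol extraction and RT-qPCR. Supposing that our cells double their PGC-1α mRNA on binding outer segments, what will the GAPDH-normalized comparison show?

Your untreated wells differ from the fed wells by everything in the preparation, so if this assay misled you with clean-looking controls, I would look first at the isolation. Slaughterhouse eyes can contribute endotoxin, soluble retinal factors and tissue fragments, and antibiotics would not remove these. To change your result, though, they would have to shift PGC-1α by something approaching twofold within three hours. Ordinary isolation and washing remove most soluble material, and ten particles per cell adds very little to a medium already containing 10% serum. Nothing here suggests contamination heavy enough to cancel or swamp the response. Pig RNA is also unlikely to matter, since outer segments contain little of it compared with a cell monolayer, and rinsing before Trizol removes unbound material.

The other place an error could hide is the denominator. GAPDH would itself have to double to erase the signal. It is an abundant, fairly long-lived transcript, so a change that large after three hours of modest feeding is improbable. Provided that both sets of wells get the same medium change, any response to fresh serum will be shared.

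The timing also suits the question. ARPE-19 cells bind outer segments over the first few hours, serum supplies bridging proteins that help, and three hours allows new mRNA to accumulate.

You should therefore see about twice as much GAPDH-normalized PGC-1α mRNA in fed wells as in untreated wells. With efficient amplification, PGC-1α will cross threshold about one cycle earlier while GAPDH stays essentially unchanged, giving a ΔΔCt near −1. The comparison alone will not separate binding from early ingestion, but it should report the doubling you describe.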